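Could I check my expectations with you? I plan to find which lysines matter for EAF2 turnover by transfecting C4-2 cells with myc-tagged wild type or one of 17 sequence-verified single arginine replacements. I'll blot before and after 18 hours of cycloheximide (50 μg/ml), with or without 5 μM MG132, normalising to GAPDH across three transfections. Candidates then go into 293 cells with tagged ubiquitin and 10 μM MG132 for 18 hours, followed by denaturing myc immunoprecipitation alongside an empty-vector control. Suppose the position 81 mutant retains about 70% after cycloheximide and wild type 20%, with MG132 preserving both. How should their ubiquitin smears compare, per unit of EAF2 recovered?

The obvious expectation is a weaker smear for K81R. Assuming simple exponential decay, your numbers give half-lives of roughly 8 hours for wild type and 35 hours for the mutant. Together with the MG132 rescue, that suggests K81 is a major site for the ubiquitin that sends EAF2 to the proteasome.

Could the substitution instead be changing the fold? It would have to hide other lysines or disrupt ligase recognition enough to slow turnover about fourfold. But arginine keeps the positive charge, lysines usually sit on the surface, and you have changed only one. Misfolding also tends to increase ubiquitination and speed degradation, whereas your mutant lasts longer. That makes it an unlikely explanation.

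So the straightforward reading holds. With MG132 letting conjugates accumulate and denaturation removing ubiquitinated partners, wild type should give a strong high-molecular-weight smear, and empty vector almost none. K81R should give a clearly weaker smear per unit of EAF2 recovered, probably with some signal remaining from other lysines.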